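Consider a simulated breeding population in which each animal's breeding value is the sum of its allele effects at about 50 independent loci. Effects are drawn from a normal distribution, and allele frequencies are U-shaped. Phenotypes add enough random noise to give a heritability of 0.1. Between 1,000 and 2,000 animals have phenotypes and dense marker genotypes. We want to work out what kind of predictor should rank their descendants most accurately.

Assigning each locus one fiftieth of the genetic variance would wrongly suggest that none is detectable, leaving GBLUP unbeatable. A locus actually contributes 2p(1−p)a², for frequency p and effect a. Both factors vary widely, so a handful dominate. Trees can split near these, while GBLUP's common prior variance ignores them. This probably explains why a tuned random forest can win modestly, especially with scarce, noisy records. Adding loci dilutes the leaders, lowering forest accuracy while scarcely changing GBLUP's. The crossover depends on the design, so locate it by comparing both models on shared replicates with 50, 100 and 5,000 loci.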